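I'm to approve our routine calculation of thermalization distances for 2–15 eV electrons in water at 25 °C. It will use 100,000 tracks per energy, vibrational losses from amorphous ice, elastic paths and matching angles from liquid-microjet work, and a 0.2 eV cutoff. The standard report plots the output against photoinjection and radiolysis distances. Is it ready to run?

I pause at seeing measurements on a solid in a model of a liquid. Borrowed values can bring along the peculiarities of their source, and bias whatever they control. With ice, the concern is elastic scattering that turns electrons too slowly, so that they finish too far away, especially below 20 eV. Nobody knows why, and labs' results are mixed, so distances need checking against measurement.

But that error requires ice values in the elastic channel. Ours supply only vibrational losses, for which they remain useful. The elastic paths already come from the liquid, with the angles that belong to them, and the usual report makes the comparisons I'd want.

I have nothing to replace or add. I'll submit the job as written and check the two plots as always.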